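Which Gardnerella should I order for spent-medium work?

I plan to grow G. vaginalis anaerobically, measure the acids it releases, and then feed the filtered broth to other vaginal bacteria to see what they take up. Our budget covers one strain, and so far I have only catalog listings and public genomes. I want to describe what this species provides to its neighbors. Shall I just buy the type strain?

Best answer: Get UPII 315-A, which secretes formate as other Gardnerella do. The type strain, ATCC 14018, makes none that is detectable, probably because a premature stop codon interrupts its pyruvate formate-lyase gene. Another vaginal anaerobe consumes formate, so you could miss a real exchange.

Whichever strain you consider, check its own genes for stops, frameshifts and truncations in your target pathways. Then measure the products in triplicate after about 48 hours, subtracting uninoculated medium. Let type status decide only between strains that pass both checks.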